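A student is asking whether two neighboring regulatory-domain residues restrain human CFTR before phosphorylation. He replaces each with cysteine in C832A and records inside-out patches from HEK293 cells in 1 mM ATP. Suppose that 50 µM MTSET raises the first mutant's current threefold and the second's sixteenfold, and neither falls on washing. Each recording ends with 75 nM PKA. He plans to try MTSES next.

Currents from these mutants include the response of C832A itself, which MTSET can stimulate two- to threefold regardless of PKA.

**1. Has he found two responsive sites?**

Probably only the second qualifies. The parent's rise before PKA also withstands washing, so the first result demonstrates neither labeling nor importance. The second is about five times the expected background, although he needs an alanine substitution to test whether the native side chain is inhibitory.

**2. How should he decide?**

He should put unaltered C832A through the identical protocol, especially since other laboratories' findings are inconsistent. From leak-subtracted currents, he calculates F = I(after MTSET)/I(ATP alone) and requires each mutant to exceed the parent significantly across patches. He also reports A = I(after MTSET)/I(after PKA), which avoids the noisy baseline and roughly cancels general potentiation.

**3. Will MTSES reveal the effect of negative charge?**

It is unlikely to, because 50 µM produces strong, irreversible inhibition of the background alone. He should instead try aspartate or glutamate substitutions, with their own validation.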